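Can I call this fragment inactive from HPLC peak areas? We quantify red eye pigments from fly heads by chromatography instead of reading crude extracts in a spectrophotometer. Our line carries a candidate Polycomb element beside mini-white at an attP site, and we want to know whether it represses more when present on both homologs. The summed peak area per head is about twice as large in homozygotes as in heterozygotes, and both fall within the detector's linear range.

Two copies of mini-white can produce far more than twice the pigment of one, depending on the insertion site. That excess is in the eye itself, so a linear detector does not remove it. Your doubling could be a much larger rise held down by silencing.

Run the empty reporter, integrated at the same attP site, alongside your line. Extract 30 to 50 heads per sample from both zygosities, matching age and sex. Using peak area per head, divide your line's heterozygote/homozygote ratio by the empty reporter's ratio, and propagate all four errors.

A result clearly above 1 indicates pairing-sensitive silencing. Should the empty reporter rise sixfold, yours would be (1/2)/(1/6) = 3. Should it merely double, yours would be 1. Baselines are too sparsely characterized to borrow one.

Report the four areas and the control/test ratio for each zygosity, watching for peaks near background. Until you have the control, leave the question open. Even a score of 1 would not exclude activity at another site.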